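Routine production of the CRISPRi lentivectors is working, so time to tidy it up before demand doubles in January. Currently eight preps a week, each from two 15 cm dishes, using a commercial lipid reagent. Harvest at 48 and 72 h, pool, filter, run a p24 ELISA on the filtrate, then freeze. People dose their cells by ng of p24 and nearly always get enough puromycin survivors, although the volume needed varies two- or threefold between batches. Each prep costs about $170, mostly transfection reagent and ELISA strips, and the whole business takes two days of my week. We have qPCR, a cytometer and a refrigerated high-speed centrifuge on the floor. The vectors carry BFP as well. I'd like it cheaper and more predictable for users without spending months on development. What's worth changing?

I'd replace the lipid with PEI and the p24 ELISA with a BFP titre. That removes your two main costs, and should steady dosing because p24 also counts noninfectious particles and free capsid.

For PEI, start with linear PEI MAX at 3 µg per µg DNA, using 30 to 40 µg total DNA per 15 cm dish at 70 to 80% confluence. Change the medium next morning. Compare it with lipid on two or three vectors, and switch if titres are within about twofold. Titre the two harvests separately that once, and drop the 72 h collection if it adds little.

For routine titres, thaw a frozen aliquot, put four threefold or fivefold dilutions on counted cells in a 96-well plate, and read BFP at 72 h. Using wells with 5 to 20% positives, TU/mL is cells at transduction times fraction positive, divided by mL of virus. Include a frozen reference lot on every plate. Users should calibrate once in their own line, and giving both p24 and TU for a few weeks will ease the changeover.

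For January, make frequently requested vectors in larger batches with single-use aliquots, and titre everything together weekly. Keep qPCR for vectors whose BFP is too dim, and concentrate only for cells that need it.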